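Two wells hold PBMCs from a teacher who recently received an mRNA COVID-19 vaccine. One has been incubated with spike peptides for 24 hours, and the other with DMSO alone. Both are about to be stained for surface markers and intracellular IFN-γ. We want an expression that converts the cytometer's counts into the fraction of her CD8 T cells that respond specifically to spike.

The natural estimate is peptide minus DMSO. However, responders' IFN-γ activates MAIT, γδ and NK cells only in the peptide well, where they can dominate production and also express CD69.

Considering MAIT cells alone, let f be their share of the CD8 gate, m their net response, and c the conventional response. Subtraction gives:

A = (1 − f)c + fm.

Hypothetically, f = 0.04, m = 10% and c = 0.1% give about 0.5%, fivefold too high. Recovering c requires f = 0, so remove Vα7.2+CD161-high cells, and likewise TCRγδ+ cells, from live CD3+ events before gating CD8.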